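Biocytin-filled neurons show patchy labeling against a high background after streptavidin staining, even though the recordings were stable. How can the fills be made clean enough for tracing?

The likeliest explanation is biocytin spilled during the approach, combined with poor streptavidin penetration. To separate the causes, stain an unpatched slice alongside your next fills and leave another without streptavidin. Background only in patched slices indicates spillage, background in the stained blank suggests nonspecific binding or endogenous biotin, and signal without streptavidin is autofluorescence.

1. Spillage leaves a halo around the soma and pipette track. Use about 0.2% biocytin, approach quickly with minimal positive pressure, and avoid repeated attempts in one area. Front-filling the tip with biocytin-free internal also helps.

2. Poor penetration makes labeling fade with depth. For 300 µm slices, use 0.3 to 0.5% Triton X-100 with fluorescent streptavidin at 1:500 to 1:1000, free-floating on a shaker for 24 to 48 hours at 4 °C.

3. Incomplete filling gives faint distal branches, while damage gives beading. Fill for 20 to 30 minutes, withdraw slowly until the membrane reseals, and leave the slice in oxygenated ACSF for another 15 to 30 minutes, which also rinses away spilled tracer.

4. Nonspecific binding produces haze or speckles. Block with 1 to 3% BSA, spin down the streptavidin to remove aggregates, and wash at least four times for 20 to 30 minutes. Avoid milk, which contains biotin, and avidin/biotin blocking kits, which would mask your fill too.

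5. Fixation can add autofluorescence. Fix overnight at 4 °C in fresh 4% paraformaldehyde without glutaraldehyde, and use a far-red conjugate such as Alexa Fluor 647.

Mount with a spacer and the filled cell nearest the coverslip. Your existing slices are worth washing and restaining for longer, although that will not repair beaded dendrites. If deep branches remain dim, clear the tissue or resection at 60 to 80 µm. For fine axons, fall back on ABC with nickel-enhanced DAB, after quenching endogenous peroxidase.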